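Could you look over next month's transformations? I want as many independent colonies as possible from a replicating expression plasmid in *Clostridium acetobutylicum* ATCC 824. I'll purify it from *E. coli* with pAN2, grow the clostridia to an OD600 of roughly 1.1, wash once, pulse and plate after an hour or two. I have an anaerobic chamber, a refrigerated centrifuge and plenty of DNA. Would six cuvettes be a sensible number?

Change the preparation before adding cuvettes. Six pulses give about six times the colonies of one, whereas earlier harvest, two washes, DMSO and a longer recovery can jointly give on the order of 3,000 times the yield of your planned method. Nobody has pinned that on one change, so do them all.

1. Make your methylated plasmid as planned.
2. The evening before, set up a dilution series of the strain in 2×YTG, anaerobically at 37°C. Next morning, inoculate 310 mL with 10 mL from a tube that is still growing well.
3. Stop at OD600 0.2–0.25. If you want more cells, use more culture instead of letting it get denser. Divide among six tubes and centrifuge for 10 minutes at 5,000 × g and 4°C.
4. Give each pellet a 40 mL wash and a 15 mL wash in ice-cold anaerobic 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ at pH 7.4. Combine into two tubes ahead of the last spin.
5. Take the cells up in a total of about 1.6 mL of that buffer. Bring DMSO to 10% (w/v), whether or not you will freeze them.
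6. Chill 590 µL with 10 µg or more of plasmid on ice for two minutes. Use a cuvette large enough for this, and pulse at 2.0 kV and 25 µF with infinite resistance.
7. Rescue the cells with 1 mL of warm anaerobic 2×YTG, add them to a further 9 mL and incubate for no less than four hours at 37°C.
8. Pellet them at room temperature, resuspend in 0.5 mL and plate several dilutions on selective clostridial growth medium.

The payoff differs from lab to lab, so include one cuvette of cells made your old way, with the same plasmid. For each, divide the colony count by the micrograms used and by the fraction plated. If both do badly, examine methylation and oxygen exposure. If the new procedure isn't clearly better, keep your own. If it is, repeat with a fresh batch of cells and then make it your standard.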